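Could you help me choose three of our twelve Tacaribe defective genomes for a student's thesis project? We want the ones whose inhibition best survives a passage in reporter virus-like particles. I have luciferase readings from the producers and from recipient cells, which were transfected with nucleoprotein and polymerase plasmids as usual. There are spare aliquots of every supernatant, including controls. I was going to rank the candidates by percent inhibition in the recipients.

That ranking could discard your best candidates. Extra nucleoprotein and polymerase can hide inhibition even when less minigenome was packaged, probably by relieving competition. Split the spare aliquots between untransfected and supplemented recipients. Within each set, divide each candidate's signal by that of the control without a defective genome. Choose the three lowest ratios in untransfected cells, provided their control clearly exceeds background from polymerase-free producers and falls on dilution. Masking has been little studied, but ratios that approach one only with supplementation would reveal it in your samples.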